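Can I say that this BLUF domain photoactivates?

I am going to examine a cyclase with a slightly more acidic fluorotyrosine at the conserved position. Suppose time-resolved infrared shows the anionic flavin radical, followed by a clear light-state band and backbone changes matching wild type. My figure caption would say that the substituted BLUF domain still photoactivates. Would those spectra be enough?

Yes. Extra care is needed when an acidic tyrosine variant seems stuck at the radical and has weak backbone signals. Such a protein can still work under continuous light, as happens with the cyclase OaPAC in vitro, so it needs light and dark assays before being called inactive.

Your spectra would show the light state forming, along with the normal backbone response. That is direct evidence for the claim in your caption, with no missing signal to explain. Go ahead and write that the BLUF domain photoactivates.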